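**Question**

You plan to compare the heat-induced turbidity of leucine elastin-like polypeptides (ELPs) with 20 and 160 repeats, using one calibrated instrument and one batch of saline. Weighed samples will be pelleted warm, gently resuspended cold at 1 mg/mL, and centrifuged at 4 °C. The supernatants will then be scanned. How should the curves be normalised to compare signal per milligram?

**Model answer**

Salt differences would shift the transitions, but the shared saline rules them out.

The difficulty is that a separation lies between weighing and measuring. Where recovery depends on physical form, samples that start equal can finish unequal. Filtering seawater shows this: the tiniest microbes escape the membrane and are underrepresented in the catch. Here the loss would be of large particles, as the centrifuge removes undissolved ELP. Dividing by the original mass would understate the affected construct's signal, and missing protein would be mistaken for weak assembly.

The short construct is the one at risk. It can stay aggregated well below its assembly temperature, especially above about 0.4 mg/mL, whereas the long one redissolves. This is not seen consistently across laboratories, so examine trial pellets and supernatants on a gel. Keep the warm step short, resuspend both constructs below 0.4 mg/mL, and bath sonicate on ice for 30 minutes before centrifuging. Then assay each supernatant, match the concentrations, and normalise to those measured values.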